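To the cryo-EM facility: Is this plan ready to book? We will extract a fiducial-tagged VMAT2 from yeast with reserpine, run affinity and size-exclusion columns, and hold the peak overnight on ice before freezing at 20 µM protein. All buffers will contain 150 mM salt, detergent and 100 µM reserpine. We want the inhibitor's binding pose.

Adding a ligand at extraction raises the question of whether it will be there at imaging, since tight binding in membranes may not persist elsewhere. Reserpine can be missing from VMAT2 after drug-free columns, though labs report mixed results. Even a drug-induced size shift may signal a captured host complex, proving neither binding nor oligomerization.

That failure requires the drug supply to stop, and yours never does. Your purified protein will sit overnight in a fivefold excess, and reserpine can bind it without a proton gradient. This already amounts to dosing after purification. Book the session as planned, and check the pocket density as usual when you build the ligand.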